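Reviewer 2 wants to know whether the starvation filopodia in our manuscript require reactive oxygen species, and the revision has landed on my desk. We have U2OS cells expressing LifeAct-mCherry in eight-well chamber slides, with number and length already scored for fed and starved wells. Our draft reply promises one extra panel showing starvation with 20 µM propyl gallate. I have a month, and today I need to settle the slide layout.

These counts probably arise because membrane oxidases release superoxide outside starved cells, where it becomes H₂O₂ that enters and triggers protrusion. Propyl gallate seems to speed that conversion, as superoxide dismutase does. Our promised panel would therefore probably show extra filopodia, and the reviewer might wrongly infer ROS independence.

I'll build the panel around 60 µg/mL catalase, which destroys external H₂O₂. Four wells will hold fed cells, starved cells, starved cells with catalase, and fed cells with 0.2 mM H₂O₂. Three more will repeat the first three with propyl gallate. The eighth gets starvation medium with glucose restored. All receive equal ethanol, two hours of treatment, and no antifade.

For every independent repeat, mean counts give the fraction inhibited: (starved − starved with catalase) / (starved − fed). Lengths get their own plot.

I'll claim H₂O₂ mediation if catalase suppresses induction and peroxide mimics it. Cancellation of the enhancement would reinforce that, though it wouldn't prove dismutase activity, since propyl gallate oxidizing in medium could also yield peroxide.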